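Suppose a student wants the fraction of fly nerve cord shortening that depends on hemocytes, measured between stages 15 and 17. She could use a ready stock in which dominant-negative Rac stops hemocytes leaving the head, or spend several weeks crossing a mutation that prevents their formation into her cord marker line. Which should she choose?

She should make the cross. Call normal shortening N. Losing hemocytes subtracts an amount L, leaving N − L. Trapped hemocytes also leave the cord bare, but they keep secreting in the head, and trapping can cost a further amount E, leaving N − L − E.

The Rac stock thus gives an apparent dependence of (L + E)/N, exceeding the removal value by E/N. Only cell-free embryos reveal that excess. She should verify that both head and cord lack hemocytes, then report L/N as the effect of removing all their functions, without assuming it is unbiased.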